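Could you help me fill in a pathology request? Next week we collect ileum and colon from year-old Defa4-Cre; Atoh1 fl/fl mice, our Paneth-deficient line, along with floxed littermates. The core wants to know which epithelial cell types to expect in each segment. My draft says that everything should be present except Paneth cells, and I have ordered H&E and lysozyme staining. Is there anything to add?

Change the ileal prediction. At a year, expect mostly enterocytes, with Paneth, goblet and enteroendocrine cells depleted or absent. Your draft describes this line at about two months. Later, the loss extends to other small intestinal lineages that require Atoh1, despite the driver's nominal Paneth specificity.

The regional restriction holds, so the colon should retain colonocytes, goblet, enteroendocrine and tuft cells, and lack Paneth cells as usual. Enter ileal tuft cells as undetermined, because they can arise there without Atoh1.

Lysozyme alone would appear to confirm your draft whatever else was missing. Add MUC2, chromogranin A and DCLK1, and mount each animal's colon beside its ileum as a positive control for those three. Ask for counts per crypt-villus unit against the littermates. If you can, submit mutants and controls aged six to ten weeks as well, to bracket the change.

The evidence for this progression is limited and comes from mice with excess TNF, so let your sections decide how complete it is. Then describe the animals by the cells they actually lack.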